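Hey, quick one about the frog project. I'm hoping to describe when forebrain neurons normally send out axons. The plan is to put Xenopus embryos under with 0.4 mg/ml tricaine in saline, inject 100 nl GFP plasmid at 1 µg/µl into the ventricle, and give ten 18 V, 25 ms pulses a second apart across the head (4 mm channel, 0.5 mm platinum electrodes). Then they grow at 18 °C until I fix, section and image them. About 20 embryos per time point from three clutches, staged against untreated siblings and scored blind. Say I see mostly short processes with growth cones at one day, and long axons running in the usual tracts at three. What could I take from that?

The thing to pin down is which cells your clock is timing. Plasmid in the ventricle mainly enters cells lining it, so you label progenitors and newly born neurons. Neurons that had already moved away and grown axons will be under-represented, and GFP takes some hours to appear. That would matter if you claimed to have found the very first forebrain axons, but it suits following a young cohort through outgrowth.

I'd also consider whether the procedure delays growth. You are applying a nominal 45 V/cm in brief pulses, with short anaesthesia, which is a reasonably gentle treatment. To create your pattern artificially, it would have to stall axons for a large part of a day and then let them navigate normally. Matching sibling stages would argue against a general delay, while growth cones and correct tracts argue against serious local damage. A lag of a few hours could escape notice, but would hardly alter a comparison between one and three days.

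The other possibility is that long axons look short at one day because they are cut in sectioning or incompletely filled with GFP. However, a cut or fading axon doesn't end in a growth cone, and GFP spreads along these small distances within hours. Where you can follow a process from its cell body to a growth cone, it really is short.

You could reasonably conclude that the labelled forebrain neurons are mostly beginning outgrowth about a day after electroporation, and that many have extended long axons along their normal routes by three days at 18 °C. That is a fair description of normal timing for this cohort. Report it by Nieuwkoop and Faber stage, including the stage at electroporation, and add a two-day point if you want to narrow the window.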